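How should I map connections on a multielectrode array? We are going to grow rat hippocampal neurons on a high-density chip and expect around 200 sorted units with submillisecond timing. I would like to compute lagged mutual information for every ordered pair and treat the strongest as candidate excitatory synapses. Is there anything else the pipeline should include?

Check how many of your strongest pairs are anticorrelated. Mutual information cannot distinguish raised firing from lowered firing, and in sparsely firing, random integrate-and-fire simulations, anticorrelated and mostly unconnected pairs crowd the top. Excluding them there can yield seven to nine times more connections at 80% precision with 20 ms bins. Cultures need their own check, and you will gain little if few leading pairs are negative.

Your delays probably vary, and a wrong lag can give excitation a negative score. Start with 1 ms cross-correlograms, looking for positive peaks at believable delays, and try evaluating each pair at its peak.

From the binary trains at that lag, calculate (both fire × neither fires) − (only source fires × only target fires), using bin counts. Retain pairs above zero, without calling the others inhibitory. Apply the power that minimizes the scores' skewness, then regress out the product of source mean outgoing and target mean incoming scores, each excluding that pair.

Run this pipeline on simulations resembling your cultures before trusting its candidates.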